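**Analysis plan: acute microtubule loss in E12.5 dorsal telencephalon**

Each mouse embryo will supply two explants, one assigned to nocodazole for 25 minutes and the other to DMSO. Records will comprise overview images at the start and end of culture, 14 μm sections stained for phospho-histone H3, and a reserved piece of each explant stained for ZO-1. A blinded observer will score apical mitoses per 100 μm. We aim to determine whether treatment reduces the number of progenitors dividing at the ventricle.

Multiply each treated density by the measured lengthening of the apical surface before testing for a drug effect. Short nocodazole exposures can flatten the cerebral wall and extend its ventricular face by a factor of about 1.2–1.3. The resulting dilution, around 20%, would pass for a loss of mitoses in an unadjusted test. Because evidence from different laboratories is mixed, we will verify the expansion in these explants.

1. **Tracing.** We will follow the apical curve between the same landmarks in the start and end images, along the sectioning direction. Frames of preset width will not be used, since they hide stretching.
2. **Expansion factor.** For each embryo, s will equal the end/start length ratio of its treated explant divided by that of its DMSO partner.
3. **Primary outcome.** Treated explants will be assigned a corrected density of s × 100 × count / traced section length in μm. DMSO explants will retain their raw density.
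4. **Supporting measurements.** Wall thickness and en face ZO-1 outlines will provide independent evidence of spreading. If the treated/control ratio of mean endfoot area approaches s², we will use s² as the multiplier, because cells will also have spread beyond the fixed section thickness. We will show both versions, as the direction of the effect could differ.
5. **Uncertainty.** We will bootstrap whole embryos, recalculating s and the paired difference each time. The report will list raw density, s and corrected density with their intervals.

Conclusions will rest on the corrected difference. If its interval includes zero, we will report no clear change beyond tissue spreading. A deficit will be described as consistent with impaired apical nuclear migration. We will not convert it into a number of blocked arrivals without live tracking, since nocodazole may also prolong mitosis.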